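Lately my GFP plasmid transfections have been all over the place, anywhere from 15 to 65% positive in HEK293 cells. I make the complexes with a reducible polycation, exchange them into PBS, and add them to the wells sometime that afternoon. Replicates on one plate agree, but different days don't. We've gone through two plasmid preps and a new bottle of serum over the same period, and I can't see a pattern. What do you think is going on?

My best bet is the variable wait in PBS. Polyplexes often aggregate at physiological salt, so complexes used after 20 minutes can behave very differently from those left for three hours. That would explain why wells agree but days don't.

I'd check these in order:

1. For complex age, split one batch and dose wells 0, 1 and 3 hours after exchange, with DLS if available. If you use a desalting column, size them beforehand too, since that step may itself create aggregates. If expression changes, fix the interval, or skip the exchange if your formulation allows. Try mixing in 20 mM HEPES with 5% glucose, pH 7.4, and dosing after 20 minutes.
2. Recovery from the exchange may vary because cationic complexes stick to columns and filters. Measure DNA before and after with PicoGreen, releasing it with heparin first, and dose by what you recover.
3. Cell condition also shifts between days. Seed by count, transfect at 60 to 80% confluence, and keep passage numbers close.
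4. The polymer may be deteriorating, particularly if results trend downward. Compare fresh stock and freeze single-use aliquots.

Include a commercial reagent control on each plate, using one plasmid prep and one serum bottle throughout. If the control holds steady while yours swings, the complexes are responsible. If both swing, look at the cells, including mycoplasma. Compare plasmid preps and sera side by side only if these checks come up empty.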